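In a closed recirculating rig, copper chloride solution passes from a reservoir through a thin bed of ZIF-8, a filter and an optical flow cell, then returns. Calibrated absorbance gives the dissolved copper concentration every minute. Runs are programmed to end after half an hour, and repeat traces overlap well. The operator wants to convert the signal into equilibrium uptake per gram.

Because the loop is closed, copper missing from the liquid is held by the solid, provided a blank shows no losses to the rig. Thus q(t) = [C₀ − C(t)]V/m, where C is concentration, V is total circulating volume and m is initial bed mass.

Differentiating gives dq/dt = −(V/m)dC/dt, which equals the capture rate minus the release rate. Fresh ZIF-8 captures quickly. If it then converts into a solid that holds less copper, release overtakes capture, even in an oversized bed. The trace therefore flattens twice, first at peak uptake and later at equilibrium. Overlapping half-hour traces cannot tell these apart, and the eventual uptake may be some 20–25% lower.

It follows that the pump should run for 24 hours. Look for a concentration rise exceeding run-to-run scatter, and calculate equilibrium uptake only from successive late readings that agree. Report any peak as transient, and avoid rising-only kinetic fits if uptake declines.

Support for this rebound is uneven between laboratories, so verify it on your rig. Compare the bed's diffraction patterns before and after, and weigh and digest it to close the copper and zinc balances.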